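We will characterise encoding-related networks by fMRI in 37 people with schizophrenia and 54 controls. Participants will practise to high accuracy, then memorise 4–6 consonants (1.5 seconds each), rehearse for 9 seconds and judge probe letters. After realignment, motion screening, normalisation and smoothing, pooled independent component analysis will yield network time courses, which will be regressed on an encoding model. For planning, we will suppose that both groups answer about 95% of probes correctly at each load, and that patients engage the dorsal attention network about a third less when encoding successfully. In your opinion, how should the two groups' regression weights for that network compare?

Let's follow the signal from the participant to the regression weight and ask what each step could do to it. We start with practice, which is meant to equalise performance. If patients still failed many trials, we would be averaging successful encoding with lapses, and lower weights could simply reflect poorer performance. But both groups score about 95% at every load. Even allowing for lucky guesses, only roughly a tenth of trials would be unencoded, and that share is similar in both groups. We would need a large imbalance to manufacture a one-third deficit. Practice may also reduce attentional demand, but our supposed difference already applies to the practised task.

Next come realignment, screening, normalisation and smoothing. Patients may move more or align less well to the template, which could blur their signal. However, screening removes the worst motion, and a broad network's time course pools many voxels, so small misalignments should have little effect beside a difference this large.

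Then we reach the decomposition and regression. Pooling gives both groups a common network definition while leaving each person with their own time course. Scaling matters somewhat, because standardising each time course to unit variance makes the weight behave like a correlation and can compress the ratio, although it would ordinarily preserve the direction. The slow haemodynamic response also carries encoding activity into rehearsal, but 6 to 9 seconds of encoding followed by 9 seconds of rehearsal can be separated reasonably well if we model rehearsal and probes too.

We should therefore expect positive dorsal attention weights in both groups, with lower weights in patients, at roughly two-thirds of the control value if scaling preserves amplitude. With accuracy matched, that would reflect weaker network engagement during successful encoding.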